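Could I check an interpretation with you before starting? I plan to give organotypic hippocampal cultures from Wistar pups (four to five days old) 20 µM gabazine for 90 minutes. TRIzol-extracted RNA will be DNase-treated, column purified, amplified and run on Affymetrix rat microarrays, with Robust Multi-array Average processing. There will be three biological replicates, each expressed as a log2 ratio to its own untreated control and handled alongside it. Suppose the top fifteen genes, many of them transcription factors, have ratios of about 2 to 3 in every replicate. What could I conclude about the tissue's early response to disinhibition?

I'll follow the RNA from the slice to the ratio. Gabazine removes GABA-A inhibition, firing increases, and calcium signalling can induce transcription within minutes. After 90 minutes, each message's abundance reflects synthesis minus decay, so very brief responses may have faded and late ones may not have begun. TRIzol then pools neurons and glia, which dilutes any response confined to one cell type. DNase removes genomic DNA, and the column mainly loses small RNAs, leaving the mRNAs of interest.

My main question is whether amplification or hybridization could manufacture the increases. Amplification favours some sequences and can under-represent 5′ ends, and probes differ in affinity. But each transcript is compared with itself, on the same probes, in a control processed alongside it, so those biases largely cancel. Log2 ratios of 2 to 3 mean four- to eightfold increases. An artefact would have to be that large and favour the treated sample for the same genes three times, which is very unlikely. Cross-hybridization could blur the identity of a close paralogue, but would hardly create the whole set.

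Finally, I consider the processing. RMA assumes broadly similar intensity distributions, which is reasonable when a short stimulus strongly changes a small minority of genes. Background and probe saturation tend to compress ratios, so the true changes may be somewhat larger than measured.

I would conclude that disinhibition reproducibly raises these fifteen mRNAs by roughly four- to eightfold within 90 minutes, and that transcription factors are prominent among the strongest responders. That fits an activity-driven immediate-early programme capable of regulating later genes. The result describes whole-tissue mRNA abundance, with increased transcription the likeliest cause, and leaves the responding cell types and protein levels for follow-up. Your design supports that interpretation as it stands.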